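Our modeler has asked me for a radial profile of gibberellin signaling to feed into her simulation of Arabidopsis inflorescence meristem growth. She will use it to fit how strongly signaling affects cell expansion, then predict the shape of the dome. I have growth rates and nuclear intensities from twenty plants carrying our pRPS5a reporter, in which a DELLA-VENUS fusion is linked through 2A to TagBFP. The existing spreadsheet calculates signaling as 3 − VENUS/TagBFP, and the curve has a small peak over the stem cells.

That peak would go straight into her fitted parameter, and some of it may have nothing to do with gibberellin. This promoter and fluorophore pair give a lower central ratio even with no degron. Since central cells grow slowly, an inflated peak could make signaling appear to promote expansion less than it does.

Before exporting anything, I need a matched nondegradable line imaged under our sensor's conditions, in the same cell layer. I will divide each control meristem's ratios by its peripheral median and average aligned positions to get B(x), keeping the stem-cell domain resolved. With R as the sensor's VENUS/TagBFP, her input becomes 3 − R/B(x), provided 3 still exceeds every ratio. Bootstrapping plants from both lines will give her a set of profiles for carrying the uncertainty through the fit.

The correction assumes a shared multiplicative bias and has not been validated, so she should compare corrected and raw fits. I will not simply flatten the peak, since part could be real. Until the control is ready, she should fit peripheral cells only.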